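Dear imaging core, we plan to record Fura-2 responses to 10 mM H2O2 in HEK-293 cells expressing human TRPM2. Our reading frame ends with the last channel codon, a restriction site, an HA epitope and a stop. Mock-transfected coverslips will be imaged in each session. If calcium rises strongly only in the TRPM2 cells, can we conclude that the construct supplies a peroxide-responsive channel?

Peroxide can raise calcium by other routes, but your mock coverslips account for those. That leaves the appendage on a working end of the protein, where added bulk or charge can hinder normal contacts. A reporter enzyme on the wrong end of a bacterial protein, for instance, can hamper its delivery into host cells, possibly by hiding a signal.

Such interference needs an attachment that the site can't accommodate. For human TRPM2, three C-terminal HA copies nearly erase the peroxide response and sharply cut ADP-ribose currents despite surface expression, probably by disturbing a gating domain. Yours ends after one copy, which is precisely the arrangement that largely restores function. Book the session with the construct as it is. That result would support your conclusion.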